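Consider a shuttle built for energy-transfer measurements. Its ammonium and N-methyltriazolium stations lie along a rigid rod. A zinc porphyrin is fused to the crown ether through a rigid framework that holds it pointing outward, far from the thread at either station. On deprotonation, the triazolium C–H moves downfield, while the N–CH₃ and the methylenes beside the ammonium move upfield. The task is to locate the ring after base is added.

Declaring the switch faulty because a porphyrin ought to send the methyl downfield would be a mistake. That reversal is expected with flexible tethers, which probably let the porphyrin fold onto the vacant triazolium and shield it until shuttling breaks the contact. Here the rigid framework keeps the two apart in both states, leaving no such shielding to lose. Read the spectrum conventionally. The upfield methyl reflects shielding by the arriving crown, the other signals agree, and the ring should be assigned to the triazolium.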